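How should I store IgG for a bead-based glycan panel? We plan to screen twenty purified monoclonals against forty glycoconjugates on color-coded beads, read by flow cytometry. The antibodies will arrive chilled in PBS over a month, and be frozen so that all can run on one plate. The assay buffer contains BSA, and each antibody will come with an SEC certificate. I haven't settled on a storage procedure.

Best answer: Notice that each sample will be frozen and then offered many different surfaces. We tend to expect mistreated proteins to lose activity, but they can also gain interactions, probably because they aggregate or partly unfold. A wide panel gives altered molecules many chances to find something. If just two or three bead types attract them, you will see a tidy pattern and assign a specificity that belongs to the damage.

On neoglycoprotein microarrays, IgG frozen without a stabilizer can do exactly this, even when SEC after thawing looks normal. Whether your beads pick it up is untested, so build in a check.

As each antibody arrives, measure its concentration and hold back a refrigerated portion, profiling that early. Bring the rest to 1% BSA with one volume of 10% stock per nine of sample, and allow for the dilution. Trehalose at 0.2 M is the alternative if you might label it later. Freeze 20 µL aliquots quickly, store them at −80 °C and thaw once.

Next, run an antibody against an unrelated protein, both fresh and after several unprotected freezes. Any beads that only the stressed portion binds are your artifact indicators. Inspect them for every sample, and retest fresh material from any antibody that binds nothing else.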